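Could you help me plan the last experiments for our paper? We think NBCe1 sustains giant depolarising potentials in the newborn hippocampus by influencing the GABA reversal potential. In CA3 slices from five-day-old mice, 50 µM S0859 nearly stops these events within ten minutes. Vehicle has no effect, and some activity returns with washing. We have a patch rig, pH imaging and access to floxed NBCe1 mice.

Your priority is to find out whether the drug is blocking the receptors that help drive these events. At 50 µM, S0859 can wipe out postsynaptic GABA-A responses in a few minutes without inhibiting glutamatergic currents. That could quiet a neonatal slice whatever NBCe1 does, and neither vehicle nor washout would expose it. The evidence is sparse and comes from mature cultures, and independence from transport inhibition is unproven, so test it in your tissue.

1. Use slices of the same age, with the same dose and ten-minute exposure. Puff 30 µM isoguvacine onto CA3 neurons before, during and after treatment. Include tetrodotoxin and rely on these evoked responses, since spontaneous currents dwindle whenever a network falls silent.

2. Make these recordings in whole-cell mode with defined chloride and strongly buffered pH. Collect responses at several voltages and fit I = g(V − E_GABA). Your hypothesis mainly predicts a shifted reversal potential in intact cells, whereas receptor inhibition predicts a smaller g even with the gradients controlled. Calculate the blocked fraction as 1 − g_drug/g_baseline and compare it with vehicle rundown.

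3. If conductance falls, find a gabazine concentration that reduces it equally and apply that to active slices. A similar loss of events means receptor inhibition could account for your finding.

4. Delete NBCe1 and measure recovery from an acid load, GABA-A conductance and event frequency. Measure resting pH and E_GABA too, because deletion need not alter them.

5. Apply S0859 to the deleted tissue. Any suppression that persists does not require NBCe1, although other cotransporters could contribute.

For now, write that S0859 suppressed the events and that receptor and transporter inhibition have not been distinguished. Claim a role for NBCe1 only if its removal reproduces the suppression while GABA-A conductance is preserved.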